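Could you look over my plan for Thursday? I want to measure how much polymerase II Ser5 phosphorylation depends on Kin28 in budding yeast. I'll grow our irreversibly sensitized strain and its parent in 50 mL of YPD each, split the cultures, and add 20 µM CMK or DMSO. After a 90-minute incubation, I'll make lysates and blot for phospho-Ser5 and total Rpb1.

Move the harvest to 15 minutes. By 90 minutes in liquid, phosphorylation has at least partly recovered, even if the cells stay arrested, so you would underestimate Kin28's contribution. Growth inhibition lasts for days on 10 µM CMK agar, where dilute spots will confirm your strain.

Findings vary from lab to lab, so check both strains once at 0, 15, 60 and 90 minutes. Topping up every 20–30 minutes might prolong dephosphorylation, but would need confirming by blot. For Thursday, dose once and quantify the 15-minute lysates.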